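An imager would naturally assume that a blank patch on a brain map means no activity. I read today that EEG equipment can dim part of an MRI image, probably through its cables, so that the software excludes living cortex as too dark. The patch was never tested.

My other reading was on algal fat droplets. Requiring proteins to be concentrated in a crude droplet preparation can exclude a major coat protein, possibly because contaminants dilute it. In both cases, something real goes missing because it lacks the expected look.

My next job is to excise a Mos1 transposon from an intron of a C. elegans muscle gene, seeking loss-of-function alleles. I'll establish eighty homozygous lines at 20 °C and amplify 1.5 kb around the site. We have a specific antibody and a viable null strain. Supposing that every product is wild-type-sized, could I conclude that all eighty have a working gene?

I would be reading absence from a test that recognises only one kind of positive. A shortened band is my equivalent of brightness or enrichment, and a few missing bases, or damage beyond my primers, wouldn't produce one. Any error would make the screen look emptier than it is. The imager can lower a threshold, but I need a different measurement.

In flies, Minos can excise completely and leave the exons intact in a line with no detectable protein, possibly owing to a small intronic deletion. That's one allele and another element, so I can only suspect it in worms. Still, normal bands wouldn't justify discarding these lines or using one as a control. I'll stain all eighty beside wild type and the null, repeat any weak ones, and test those for complementation with the null. Where they fail, I'll sequence the whole locus, introns included, against the parent strain.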